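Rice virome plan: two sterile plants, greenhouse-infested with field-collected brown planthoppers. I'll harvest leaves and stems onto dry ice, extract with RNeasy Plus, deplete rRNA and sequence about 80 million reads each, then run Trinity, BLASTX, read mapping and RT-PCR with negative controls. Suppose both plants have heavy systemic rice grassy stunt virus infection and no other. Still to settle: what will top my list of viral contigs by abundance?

The planthoppers are field-collected, so they will bring their own viruses, and honeydew, saliva, eggs or small nymphs could accompany the harvested tissue. Could that material supply the most abundant viral contigs?

It would have to contribute more viral RNA than a heavy systemic infection. Insect residue should be a tiny fraction of the sample mass, whereas rice grassy stunt virus (RGSV) will be replicating and transcribing throughout infected leaves and stems. Even residue rich in insect viruses should fall well short, probably by orders of magnitude. At 80 million reads, some planthopper virus contigs may well assemble, but they belong lower down the list and would not indicate infection of rice.

The preparation suits RGSV. It is a tenuivirus whose genomic RNAs lack poly(A) tails, and rRNA depletion retains both these and its mRNAs. BLASTX will readily identify it.

Expected result: RGSV contigs will top the list in both plants, representing its six ambisense segments, RNA1 to RNA6. Trinity may split some segments at their intergenic regions, so I will group contigs by segment and rank them by length-normalised coverage, since RNA1, at nearly 10 kb, collects extra reads through length alone. The order of the segments may vary between plants. RT-PCR should confirm RGSV in both, with the negative controls blank.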